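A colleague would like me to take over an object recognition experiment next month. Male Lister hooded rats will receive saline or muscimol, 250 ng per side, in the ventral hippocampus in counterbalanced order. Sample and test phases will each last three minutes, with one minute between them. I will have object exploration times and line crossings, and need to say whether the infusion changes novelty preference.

Ventral infusions in this strain make me think of picrotoxin. At 100–150 ng per side, that antagonist reduces sampling and can cause shakes in most rats and occasional seizures, leaving a low score open to being either a side effect or a recognition deficit.

But our drug is muscimol, a GABA-A agonist, which suppresses activity. At this ventral dose it causes no seizure-related signs and leaves sampling and locomotion normal. I have no reason to add a seizure pilot or match sampling times.

I'll score the sessions blind to treatment and calculate (novel − familiar)/(novel + familiar) for each. Then I'll make a paired comparison between muscimol and saline, giving the difference with its confidence interval, and confirm that the saline index exceeds zero. Infusion results do vary among labs, so I'll check sample exploration and crossings in my routine summary table, next to time at each object.

I'm keeping the design and reading the discrimination index in the ordinary way.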